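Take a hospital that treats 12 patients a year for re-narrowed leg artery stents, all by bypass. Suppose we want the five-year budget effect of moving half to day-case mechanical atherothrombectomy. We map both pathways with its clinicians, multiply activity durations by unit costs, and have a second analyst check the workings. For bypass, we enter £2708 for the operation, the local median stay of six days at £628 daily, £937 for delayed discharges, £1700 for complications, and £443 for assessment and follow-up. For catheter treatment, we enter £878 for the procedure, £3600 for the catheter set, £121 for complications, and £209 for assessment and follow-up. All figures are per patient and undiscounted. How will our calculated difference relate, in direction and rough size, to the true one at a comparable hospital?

We obtain £9556 per bypass, including £3768 for the stay, and £4808 per catheter treatment, a difference of £4748. Moving six patients a year for five years changes 30 treatments and saves £142,440.

The stay is our largest entry and comes from one hospital, so we should ask whether quicker discharge elsewhere could reverse the result. Each day removed cuts the saving by £628 per patient. At four days we still save £3492, and at three days £2864. Even with no ward stay at all, bypass costs £5788, which is £980 more than catheter treatment. No achievable stay can therefore change which pathway is cheaper. Hospital stays also tend to have a long upper tail, so our median is more likely to understate average bed use than to overstate it.

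We can expect our difference to have the right direction and roughly the right size. A comparable hospital should save about £140,000 over five years, give or take roughly £19,000 for each day's difference in bypass stay.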